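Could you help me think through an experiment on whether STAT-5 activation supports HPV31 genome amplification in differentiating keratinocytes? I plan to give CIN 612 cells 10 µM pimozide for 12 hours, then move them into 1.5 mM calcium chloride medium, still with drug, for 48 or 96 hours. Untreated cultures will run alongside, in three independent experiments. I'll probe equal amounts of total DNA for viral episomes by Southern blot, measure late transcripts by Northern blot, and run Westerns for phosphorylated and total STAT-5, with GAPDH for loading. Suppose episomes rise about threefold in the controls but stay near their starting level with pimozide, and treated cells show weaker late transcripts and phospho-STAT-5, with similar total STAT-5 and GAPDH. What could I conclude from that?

My first thought is that pimozide could simply be making the cells sick over 60 to 108 hours. Slower growth alone would explain little, because I am comparing equal amounts of DNA, and calcium-treated controls are leaving the cell cycle too. Toxicity would have to remove nearly all the amplifying cells or stop their viral replication. Retained starting episomes and steady total STAT-5 argue against wholesale deterioration, although equal loading can hide cell loss. I think death is an unlikely main explanation if the monolayers remain intact.

Next I ask where this approach comes from. Pimozide was characterised as a STAT-5 inhibitor largely in leukaemia cells, and using it elsewhere assumes that it still lowers phosphorylation and that its other targets matter little. The Western establishes the first point here. The second is less automatic, since pimozide also antagonises calcium channels and calmodulin, and calcium is the differentiation trigger. However, keratinocytes respond mainly through the calcium-sensing receptor and store-linked entry, rather than the voltage-gated channels it blocks best. Differentiation would have to be largely prevented to erase a threefold rise. I consider that less likely than a partial effect, and probing the same lysates for involucrin or keratin 10 would check it.

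I would conclude that pimozide reduces STAT-5 phosphorylation, blocks differentiation-dependent HPV31 amplification and lowers late transcripts, while leaving episomes near their basal level. That supports a role for STAT-5 activation in amplification. Establishing a requirement would take STAT-5 knockdown or rescue, and the weaker late transcripts could simply reflect fewer templates.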